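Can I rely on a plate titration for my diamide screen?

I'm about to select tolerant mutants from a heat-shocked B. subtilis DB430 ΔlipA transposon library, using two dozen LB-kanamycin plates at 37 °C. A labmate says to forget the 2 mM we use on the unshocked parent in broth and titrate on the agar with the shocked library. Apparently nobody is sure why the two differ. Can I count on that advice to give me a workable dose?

Yes. Calibrating under your real screening conditions works whether the agar, heat shock, kanamycin or inoculum is responsible. In your system it gets you single colonies at 200 µM, whereas 400 µM gives none within 40 hours and 100 µM lets weak satellites through after about 16 hours. Those colonies are candidates, and most won't outdo the parent in broth. Spread your shocked library at full screening density on fresh LB-kanamycin plates at those three doses and zero. Pour the two dozen at the dose giving sparse, discrete colonies, and retest everything you pick.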